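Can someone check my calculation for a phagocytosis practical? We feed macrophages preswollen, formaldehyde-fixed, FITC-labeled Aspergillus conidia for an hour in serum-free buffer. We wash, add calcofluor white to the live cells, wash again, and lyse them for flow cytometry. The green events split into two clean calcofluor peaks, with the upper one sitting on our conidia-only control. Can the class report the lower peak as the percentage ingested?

Yes, the usual calculation suits this preparation. Select single FITC-positive conidia, draw a boundary in the valley between the calcofluor peaks, and calculate 100 × dim / (dim + bright).

The time to distrust that calculation is when living conidia have spent hours with epithelial cells. Those cells can suppress conidial metabolism without engulfing anything, and the conidia outside may then stain much more weakly than controls developing alone. Serum can lower the signal further. The typical result is a smear of intensities and a large overestimate, and you would need confocal z-stacks with labeled host membranes to tell inside from outside.

Your conidia were fixed before they met the cells. The controls cannot go on germinating, and the macrophages have no germination to hold back, so both samples offer the dye the same wall. Your two clean peaks, with the upper one matching the control, fit that expectation.

Have the class describe the answer as a percentage of cell-associated conidia, because the washes removed the unattached ones.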